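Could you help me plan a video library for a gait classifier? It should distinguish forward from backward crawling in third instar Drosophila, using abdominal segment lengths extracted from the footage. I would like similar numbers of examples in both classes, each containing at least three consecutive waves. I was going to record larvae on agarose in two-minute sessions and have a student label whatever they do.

Your requirement for three consecutive waves will exclude nearly every spontaneous reversal. Free third instars go backward for under 1% of their time and seldom continue past two waves, so extra filming will mostly enlarge the forward class. Dental floss tied around the thorax induces backward runs, with bouts put at 3–10 waves.

1. Separate one filament of floss and tie it around the thorax. Begin by trying a tension that indents the body without cutting it, and keep it on during recording.

2. Find out how well your genotype responds. Film about ten larvae for 2 min each before tying, with the tie and after removing it. Continue if tying gives bouts of at least three backward waves and normal crawling returns, and note the fraction that respond. Otherwise, change tension and position using new larvae. Repeated head touch is the next thing to try.

3. Put each larva in a dish coated with 0.8% agarose, turn the dish over and give it 30 s to settle.

4. Film the denticle bands for 1–2 min at 30 frames per second. Collect forward runs before tying, with identical lighting and magnification.

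5. Track bands A1–A8 manually. Distances between neighbours give segments A1–A7, with no thoracic data.

6. Check wave direction by computing each segment's multitaper coherence with A7 at the dominant frequency. In backward runs, expect contraction to pass towards the tail at about a tenth of a cycle per segment. Multiplying by a period of around 2 s gives delays near 0.2 s.

7. Give the classifier only the length traces, so that it cannot learn to spot floss, and split training and test sets by animal.

Induced and spontaneous reversals have not been shown to be equivalent, so save any spontaneous ones as a separate test. Build the backward training class from tied larvae and label it induced backward crawling.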